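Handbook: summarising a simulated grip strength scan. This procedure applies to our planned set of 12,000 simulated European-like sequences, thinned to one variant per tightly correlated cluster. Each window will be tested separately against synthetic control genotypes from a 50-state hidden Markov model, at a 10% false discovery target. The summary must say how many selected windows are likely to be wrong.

Taking 10% of the selections is customary, but undercounts: in such simulations these controls, called knockoffs, overshoot for rare and common variants.

1. Simulate a few hundred traits on a typical 200 kb of your genotypes, so the causal variants are known.
2. Run the pipeline, strengthening signals if selections are scarce, since silence proves little.
3. Average the noncausal fraction of selections (zero when empty) for each variant class, since pooling can hide failure.
4. If either exceeds 10% beyond simulation error, report that rate, or recheck using five sequential regression knockoff sets, which predict variants from their neighbours and hold the target here.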